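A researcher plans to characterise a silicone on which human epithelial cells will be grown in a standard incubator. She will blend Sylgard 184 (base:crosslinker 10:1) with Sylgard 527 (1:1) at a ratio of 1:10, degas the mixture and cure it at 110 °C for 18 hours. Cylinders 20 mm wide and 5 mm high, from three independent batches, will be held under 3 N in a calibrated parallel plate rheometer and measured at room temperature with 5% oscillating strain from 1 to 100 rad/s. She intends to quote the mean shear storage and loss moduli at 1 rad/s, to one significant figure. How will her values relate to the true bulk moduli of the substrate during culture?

Let's begin with what the rheometer senses, which is torque and its phase lag as the whole cylinder twists. Slip could mimic softness and extra loss, but this tacky blend under load should grip, and 5% strain should be within its linear range.

Could the load distort things? Dividing 3 N by the face area gives us about 10 kPa. Against a Young's modulus of roughly 50 kPa, we expect around 10–20% compression, less if the faces cannot slide. Silicone stiffens little at such strains, so with the actual gap used in the calculation, we expect a modest error, probably comparable to her rounding.

Now we warm it to 37 °C. The network is thoroughly cured and far above its glass transition, so no new state appears. Its entropic stiffness scales with absolute temperature, giving about 310/295, or a 5% rise. Faster chain relaxation could lower the loss modulus by roughly 10–25%. Neither approaches a severalfold change, and culture medium barely swells silicone.

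We can therefore expect her values to represent the bulk moduli during culture reasonably well at one significant figure, with the loss modulus perhaps slightly high. She should quote them as shear moduli at 1 rad/s, stating the temperature and preload.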